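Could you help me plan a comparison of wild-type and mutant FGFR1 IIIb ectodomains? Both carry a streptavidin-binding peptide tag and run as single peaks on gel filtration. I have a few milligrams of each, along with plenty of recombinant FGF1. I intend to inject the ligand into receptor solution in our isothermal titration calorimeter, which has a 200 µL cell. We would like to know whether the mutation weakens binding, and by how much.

Go ahead with FGF1, which suits IIIb receptors better than FGF2 does. I would hesitate if you were capturing those tagged proteins on streptavidin-agarose, since FGF1 can cling to that resin and inflate apparent binding. Your proteins meet in solution, with no beads to retain ligand, so a standard titration is what you need.

1. Dialyze both receptors and the FGF1 against the same batch of buffer, such as 25 mM HEPES pH 7.5 with 150 mM NaCl. Save the dialysate for dilutions. Leave out heparin, which would introduce further binding reactions.
2. Spin out aggregates and determine concentrations from absorbance at 280 nm. Keep the proteins cold until needed, and degas them if your instrument requires it.
3. For a first run, put 15 µM wild-type receptor in the cell and 150 µM FGF1 in the syringe.
4. At 20°C, make one 0.4 µL injection, which you will exclude from the fit, followed by eighteen 2 µL injections. Let the baseline recover after each.
5. Inject FGF1 into dialysate on the same schedule, and subtract these dilution heats from your integrated peaks.
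6. Fit a single-site model for the dissociation constant, enthalpy and stoichiometry. If the stoichiometry is far from one, recheck concentrations and protein quality.
7. Aim for a cell concentration roughly 10 to 100 times the dissociation constant, and adjust both solutions if necessary. If the heats are tiny, try another temperature before deciding that nothing binds.
8. Measure the mutant in the same buffer at the same temperature, and repeat both titrations, ideally with independent preparations.

Report Kd(mutant) / Kd(wild type) with its uncertainty. A ratio convincingly above one tells you how many times weaker the mutant binds. Whether the full-length mutant reaches the cell surface and encounters ligand there will need a separate experiment.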